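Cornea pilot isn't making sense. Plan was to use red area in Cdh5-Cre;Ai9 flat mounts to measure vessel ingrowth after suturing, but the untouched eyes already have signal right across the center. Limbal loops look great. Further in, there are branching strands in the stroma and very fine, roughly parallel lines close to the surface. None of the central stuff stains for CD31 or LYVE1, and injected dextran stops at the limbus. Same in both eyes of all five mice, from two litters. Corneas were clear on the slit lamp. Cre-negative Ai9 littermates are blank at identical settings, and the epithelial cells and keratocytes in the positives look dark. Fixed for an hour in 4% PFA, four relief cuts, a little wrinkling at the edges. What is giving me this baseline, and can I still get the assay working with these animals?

Those are almost certainly corneal nerves: branching stromal trunks and the parallel subbasal plexus. Constitutive Cdh5-Cre, at least JAX 033055, recombines in dorsal root and nodose sensory neurons, probably through brief embryonic activity. Ai9 records that permanently and fills the axons with tdTomato. The same is likely, though not established, for the trigeminal neurons supplying the cornea. Dark epithelium and keratocytes argue against germline recombination.

Confirm by staining a flat mount for beta III tubulin in far red, and section a trigeminal ganglion to look for red, NeuN-positive neuronal cell bodies.

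You can still use these animals. Measure CD31-positive area, using strong LYVE1 staining to separate lymphatics and dextran to identify perfused vessels. Don't subtract baseline red area, because suturing changes the nerves and recruits leukocytes that this Cre can also label.

If you need a live reporter readout, use adult-induced Cdh5-CreERT2, checking untouched corneas first.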